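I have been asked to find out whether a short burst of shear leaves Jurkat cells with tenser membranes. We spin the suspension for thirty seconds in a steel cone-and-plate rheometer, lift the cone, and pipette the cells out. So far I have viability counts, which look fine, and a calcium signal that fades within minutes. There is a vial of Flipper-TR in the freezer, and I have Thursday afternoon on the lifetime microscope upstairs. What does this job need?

My first instinct is to carry the sheared cells upstairs and image them alive. But they could relax while traveling and settling, and I would be measuring recovery. Flipper-TR lifetime differences can survive paraformaldehyde, so the fixative belongs beside the rheometer.

I'll stain the living cells first (1 µM, 40 minutes, 37 °C). One aliquot gets fixed unsheared, one the moment the cone lifts, and one ten minutes later, each in 4% paraformaldehyde for 15 minutes at room temperature. That immediate transfer matters most, so I'll rehearse it.

After two rinses, I'll settle them on poly-L-lysine glass and image their equators at a matched delay. From a two-exponential fit, I'll keep each cell's lifetime component with the most photons.

Support for this comes from just one cell line, so I need my own check: stained cells in full-strength and half-strength PBS, fixed identically while the latter are swollen. Unless the swollen ones read higher, a flat shear result tells me nothing. I'll report relative shifts between fixed groups, without converting them to absolute tension.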